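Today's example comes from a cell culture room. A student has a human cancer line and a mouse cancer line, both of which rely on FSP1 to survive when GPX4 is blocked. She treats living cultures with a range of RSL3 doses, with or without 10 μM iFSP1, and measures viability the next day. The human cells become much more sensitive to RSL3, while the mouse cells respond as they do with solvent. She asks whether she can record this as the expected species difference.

Yes, she can. Remember when we have to be careful with the label "human-specific". Purified mouse FSP1 can be inhibited by iFSP1 in the NADH/resazurin assay, so a high dose is a poor species test for purified protein, and there we choose the dose from titrations of both enzymes. But what did she treat? She treated living cells, which is exactly where the label holds. At 10 μM, iFSP1 is not expected to sensitize rodent cells. She should normalize to her controls, compare the RSL3 curves as usual, and report sensitization of the human line only.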